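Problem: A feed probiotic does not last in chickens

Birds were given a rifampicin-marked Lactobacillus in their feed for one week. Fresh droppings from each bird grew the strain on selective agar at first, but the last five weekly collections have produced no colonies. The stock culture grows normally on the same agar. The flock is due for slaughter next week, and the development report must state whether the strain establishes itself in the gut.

Possible cause: The strain may be gone, or it may be living in the gut without detectable shedding. Further droppings cannot reliably distinguish these possibilities. Such carriage can last for months in mice, but the evidence is limited and needs checking in birds.

Action: Use the scheduled slaughter to look inside.

1. Obtain a final dropping from each bird, however long it has tested negative.
2. Empty the upper small intestine, ileum, ceca and colon into separate tubes, changing tools between sites.
3. Weigh, homogenize and dilute the contents, then spread them on the same rifampicin agar.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (volume plated × mass of contents). Repeat with one colony to find each sample's limit, which is higher for scant contents.
5. Report loads and the proportion of positive birds by site.

Interpretation: If a segment is positive and the dropping is negative, confirm the isolate and record carriage without detectable shedding. If all segments are blank, record the strain as undetected at those sites and limits. Without gut samples, report shedding duration and leave establishment undetermined.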